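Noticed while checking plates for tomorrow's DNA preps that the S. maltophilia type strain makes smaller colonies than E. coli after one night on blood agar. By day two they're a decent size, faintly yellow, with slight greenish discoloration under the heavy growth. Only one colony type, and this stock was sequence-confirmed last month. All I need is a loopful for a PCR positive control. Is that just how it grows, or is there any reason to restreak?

That's just how it grows, and there's no reason to restreak. S. maltophilia normally makes smaller colonies than E. coli after one night and fills out by 48 hours. The faint yellow pigment and greenish discoloration under heavy growth are both typical on blood agar. With one colony type and a stock sequence-confirmed last month, you can go ahead with tomorrow's prep.

Growth that is two or three days old is fine for PCR. If the colonies are already a good size, bag the plate and leave it on the bench or in the fridge overnight. Take a few isolated colonies or about a 1 µL loopful, and avoid scraping up agar, since both agar and blood components can inhibit the reaction.

If you're running kit preps anyway, put it through the standard Gram-negative protocol, which gives the better control for long-term use. About 1 to 10 ng per reaction is plenty. For a quick control, suspend the cells in 100 to 200 µL of nuclease-free water or TE, heat at 95 to 100°C for 10 minutes, spin for 2 minutes at full speed, and use 1 to 2 µL of supernatant in a 25 µL reaction. A tenfold dilution often amplifies better if the suspension was thick.

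Handle the control after your samples to limit carryover, and freeze the DNA in small aliquots at −20°C so you won't need to grow a plate for the next run.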